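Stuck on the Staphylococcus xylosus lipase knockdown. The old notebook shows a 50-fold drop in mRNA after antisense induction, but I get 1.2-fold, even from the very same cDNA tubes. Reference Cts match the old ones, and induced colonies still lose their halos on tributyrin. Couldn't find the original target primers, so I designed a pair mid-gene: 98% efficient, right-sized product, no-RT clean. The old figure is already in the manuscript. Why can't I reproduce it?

Your new primers probably measure a different part of the transcript. Antisense can deplete the region it binds, often the start of the gene, while downstream RNA survives, so the old pair may have seen a drop that yours misses. This doesn't hold everywhere, so check by comparing positions. Matching reference Cts argue against degraded cDNA, and the lost halos suggest that the knockdown still works.

I would take it in this order:

1. Map your amplicon against the antisense insert, sequencing the plasmid if the record is unclear. If both primers fall inside it, they also amplify the antisense in randomly primed cDNA, masking knockdown. Efficiency, product size and the no-RT control would all still look perfect.

2. Design a pair straddling the boundary, with one primer well inside the targeted region and one in the transcript wholly outside it. This measures the site without amplifying the antisense. Confirm that plasmid free of chromosomal DNA gives no product, then run it on the old cDNA beside downstream pairs near the middle and end (80 to 150 bp, outside the insert). If only the straddling product falls, the effect is local. If the insert covers the whole gene, go back to RNA and use strand-specific reverse transcription with a tagged primer, including a no-primer control for self-priming.

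3. If the drop returns, check that antisense isn't exaggerating it by obstructing the assay. Equal amounts of induced and uninduced RNA, mixed before reverse transcription, should give their average signal on a linear scale. A northern blot with a strand-specific probe would show a surviving fragment directly.

4. If every position, including the straddling one, gives about 1.2-fold, examine the old raw Cts, melt curves and calculations. The antisense may be blocking translation, which would remove the halos without lowering mRNA, and the 50-fold value could be an error.

The original primer sequences may well survive in the lab's oligo order history or the instrument run file, so look there before using up the old cDNA.

Tell your coauthors now, and repeat the measurement on three fresh biological replicates with documented primers, reporting each amplicon separately. The old figure may be right, but I would replace it unless you can recover its primers and reproduce it.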